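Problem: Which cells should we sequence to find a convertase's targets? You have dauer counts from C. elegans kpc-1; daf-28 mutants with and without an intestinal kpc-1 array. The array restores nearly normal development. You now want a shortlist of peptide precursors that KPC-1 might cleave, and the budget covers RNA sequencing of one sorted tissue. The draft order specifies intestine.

A transgenic convertase can sometimes correct a phenotype from a tissue that does not detectably make its substrates, possibly because enzyme and precursor meet after secretion. Gut expression can therefore suppress dauers as well as neuronal expression even when the relevant insulins come from neurons. An intestinal shortlist could miss them all.

Hold the order and do the following. Compare neuronal, intestinal and muscle expression, each against non-transgenic siblings. Divide each line's drop in dauer frequency by the gap between the double mutant and daf-28 alone, and check expression levels before ranking lines. Most importantly, delete native kpc-1 separately from neurons and intestine in daf-28 animals, then confirm with single-copy rescue. This identifies the source the worm depends on.

Next, map candidate precursors with reporters that retain their genomic context, and test whether deleting those candidates abolishes rescue. Sequence the tissue making the precursors that matter.

Do not assume your gut array acts remotely, either. Support for that is limited, and findings conflict without explanation. Other traits are rescued only from certain neurons, so let your own tests decide.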